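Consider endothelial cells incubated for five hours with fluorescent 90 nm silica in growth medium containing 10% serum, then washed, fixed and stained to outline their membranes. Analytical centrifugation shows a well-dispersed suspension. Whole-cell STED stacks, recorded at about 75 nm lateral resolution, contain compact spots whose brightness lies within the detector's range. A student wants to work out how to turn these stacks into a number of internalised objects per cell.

Each particle contributes one blurred peak, and an unsaturated detector adds these contributions, so the image equals the particle distribution convolved with the optical blur, plus background. Resolvable neighbours consequently have an intensity minimum between them. This reasoning fails when serum-free exposure produces huge surface agglomerates that saturate the detector and erase those minima. Here serum was present and the spots are compact, so ordinary counting applies. Deconvolve to reduce blur, remove background with an Otsu threshold, and cut along the minima by watershed. Then count the objects completely enclosed by the filled membrane outline.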